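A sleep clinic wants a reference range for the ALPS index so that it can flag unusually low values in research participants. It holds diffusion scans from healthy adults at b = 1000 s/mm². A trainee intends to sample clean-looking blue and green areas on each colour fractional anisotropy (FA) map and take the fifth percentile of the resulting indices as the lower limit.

**1. What could distort that limit?**

Hidden left–right crossing fibres increase Dxx, and hence ALPS, despite normal colour and FA. Someone with fewer crossings could then be flagged as abnormal.

**2. Where should the trainee sample?**

The trainee should black out voxels where λ2/λ3, the middle-to-smallest eigenvalue ratio, exceeds about 1.8, then sample only the remaining blue and green bands. Later participants need identical treatment.

**3. How should this be checked?**

The empirical threshold should darken known crossings and spare coherent tracts. Because masking may remove real signal, an unmasked range should also be reported.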